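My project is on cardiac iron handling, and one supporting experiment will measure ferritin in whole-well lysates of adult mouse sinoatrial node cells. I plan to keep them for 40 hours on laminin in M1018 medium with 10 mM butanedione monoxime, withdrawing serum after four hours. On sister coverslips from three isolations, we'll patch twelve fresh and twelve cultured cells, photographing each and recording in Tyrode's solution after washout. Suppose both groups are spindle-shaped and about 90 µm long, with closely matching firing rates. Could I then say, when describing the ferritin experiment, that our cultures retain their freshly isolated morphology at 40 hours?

The proposed sentence extends an observation on twelve cultured cells to the cultures that supply the lysate. Sister coverslips and three isolations make the preparations reasonably comparable, and recording after washout addresses the acute effects of butanedione monoxime. Matching firing rates support preserved function in the recorded cells, although they add little about shape. The remaining question is whether the photographed cells represent the well.

Cells are not normally chosen at random for patching. An operator looks for a smooth, spindle-shaped, often beating cell, both to identify it as a pacemaker myocyte and to obtain a seal. Suppose that half the myocytes had rounded up or flattened by 40 hours. There would still be enough good spindles to supply four recordings per isolation, and these could be 90 µm long and fire just like fresh cells. The expected result would thus appear whether nearly all the cells or only a minority kept their shape, because shape helped determine which were measured. Patching more cells would not remove that bias.

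Serum withdrawal and contractile inhibition make preservation plausible, but do not show how common it is. That proportion matters here because a whole-well lysate includes ferritin from every attached cell, including rounded or remodelled myocytes and nonmyocytes, whose iron handling may differ. Readers would take the sentence as a description of that whole population.

On these data alone, the statement risks substantially overstating preservation, and only the cells selected for recording could be said to resemble fresh ones. To make the claim about the cultures, photograph randomly chosen fields just after plating and again at 40 hours before lysis, score every cell for shape, and report the spindle-shaped fraction and cell density for each isolation.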